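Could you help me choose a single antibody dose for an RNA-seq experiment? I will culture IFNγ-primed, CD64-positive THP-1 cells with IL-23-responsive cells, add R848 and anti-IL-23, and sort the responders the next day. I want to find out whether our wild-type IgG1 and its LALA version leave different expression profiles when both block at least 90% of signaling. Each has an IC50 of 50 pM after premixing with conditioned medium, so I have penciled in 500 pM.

At 500 pM, your LALA arm may be only half blocked, and the remaining IL-23 response would look like an Fc-specific expression signature. Cytokine that keeps emerging next to responders seems harder to intercept than a premixed pool. Attachment to CD64 keeps wild type around its original 50 pM, while LALA will probably move to 250-1,000 pM.

1. Convert those estimates using IC90 = IC50 × 9^(1/h), where h is the Hill slope's magnitude. For h = 1, expect about 0.45 nM for wild type and 2-9 nM for LALA. Your dose leaves little margin even for wild type.
2. Pilot both in your actual co-culture, using twelve threefold dilutions from 100 nM. The evidence for the shift covers just one cytokine and producer line.
3. Read signaling at its antibody-free peak, fit four-parameter curves, and confirm both plateaus.
4. Choose a shared dose on both maximal-inhibition plateaus. Budget for about 30 nM.
5. Include Fc-matched isotype controls, and verify at least 90% inhibition in sister wells before making libraries.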